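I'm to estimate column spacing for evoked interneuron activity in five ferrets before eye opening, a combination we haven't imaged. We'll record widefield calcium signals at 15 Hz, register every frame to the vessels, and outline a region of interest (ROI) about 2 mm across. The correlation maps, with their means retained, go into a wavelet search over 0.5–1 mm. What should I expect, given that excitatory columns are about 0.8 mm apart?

Movement is the obvious worry in young animals, but registering each frame should deal with that.

I'm less comfortable asking for the period of something that nobody has shown to be periodic. A search for the best fit always has a winner. If the data contain no repeat, whatever structure remains will decide it, and that may be just the boundary of the measured area.

If these interneurons are all active together, each masked map will be a plateau with a cliff around it. The cliff probably pulls the fit towards long wavelengths, and I'll be drawing much the same cliff in all five animals. So I could get something near 0.9 mm, with little scatter, from cortex with no columns at all. I'd be tempted to write that inhibitory columns are more widely spaced than excitatory ones.

A believable, repeatable spacing therefore can't be interpreted until I know what the ROI gives by itself. I'll look for repeating patches, and for correlation that dips and rebounds with distance. Then I'll fill each animal's ROI with a constant correlation and run the identical fit. I'll compare real and uniform wavelengths with a paired test across animals, and report both, with the confidence interval of their difference. Unless there are patches and a departure from that null, my entry will read "modular spacing could not be established".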